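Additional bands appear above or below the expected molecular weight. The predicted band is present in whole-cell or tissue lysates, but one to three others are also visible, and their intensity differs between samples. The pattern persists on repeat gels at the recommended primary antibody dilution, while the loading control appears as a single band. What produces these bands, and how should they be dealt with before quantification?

Extra bands usually represent other forms of the target or cross-reacting proteins. A knockout or knockdown distinguishes them best, because specific bands fade together. A second antibody against another epitope is the fallback.

1. Isoforms and modifications often vary between samples. Align known variants against the entire immunogen, since any sharing even part of it may react, whichever isoform the datasheet lists. Treat with phosphatase or PNGase F to see whether bands collapse.
2. Proteolysis produces lower bands. Prepare fresh, cold lysates with protease inhibitors.
3. Cross-reacting bands survive knockout. Exclude them or change antibody. A secondary-only blot reveals tissue immunoglobulins near 50 and 25 kDa.
4. Incomplete reduction produces higher bands. Reheat with fresh 100 mM DTT.

Quantify only validated, resolved bands within the linear range, normalized to total protein. Report genuine forms separately, or sum them for total target if the antibody recognizes every isoform, treating every lane identically.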